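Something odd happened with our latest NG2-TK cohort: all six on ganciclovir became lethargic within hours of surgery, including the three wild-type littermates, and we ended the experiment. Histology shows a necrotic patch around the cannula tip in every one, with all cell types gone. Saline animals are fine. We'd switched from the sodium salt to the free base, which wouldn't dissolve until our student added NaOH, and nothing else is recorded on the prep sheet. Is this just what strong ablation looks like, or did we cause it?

This was almost certainly the preparation, most likely a caustic solution from the NaOH. TK ablation targets dividing TK-expressing cells and should spare wild types. Illness within hours and necrosis of every cell type fit a chemical burn, and the healthy saline animals argue against the surgery.

Check the pH of any leftover solution or pump contents, and ask the student how much NaOH went in and at what strength. Then check osmolality and the concentration calculation, since hypertonicity or overdose are the next suspects, and look for crystals. If nothing remains, have them remake it the same way. Contamination is less likely with this pattern.

I'd return to the sodium salt and the exact recipe that worked. That is also alkaline, around pH 11 as a concentrated stock, so measure the final solution against your old preparation. If you must use the free base, stay around 2 mg/mL or below in saline or artificial CSF, dissolve with gentle warming, confirm near-neutral pH and sterile filter. Simply neutralising a concentrated batch can precipitate the drug, so hold an aliquot at 37°C for the infusion period to check.

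Report the event to your vet, exclude this cohort and pilot the replacement in two wild types. Add drug form, additives, final pH and osmolality to the prep sheet.

Genuine high-dose ablation can clear NG2 glia near the ventricle in a day or two, as survivors divide and become vulnerable, and can harm neurons secondarily, but only in TK animals. The speed varies between labs, so check early NG2/Olig2 counts in your next cohort.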